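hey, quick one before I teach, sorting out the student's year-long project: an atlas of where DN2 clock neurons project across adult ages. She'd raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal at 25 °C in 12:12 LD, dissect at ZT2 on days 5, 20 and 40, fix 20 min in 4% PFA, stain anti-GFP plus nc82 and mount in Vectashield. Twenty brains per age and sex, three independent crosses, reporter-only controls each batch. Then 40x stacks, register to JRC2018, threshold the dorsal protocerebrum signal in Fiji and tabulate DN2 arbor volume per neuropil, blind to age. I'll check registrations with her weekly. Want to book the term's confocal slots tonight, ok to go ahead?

The final table calls every thresholded voxel DN2, so let's work out what else could contribute. Fixation and Vectashield can alter tissue dimensions, but all ages get the same treatment, and nc82 registration with your weekly checks should handle most distortion. Autofluorescence rises with age, but the reporter-only brains reveal that, along with leaky GFP. Fixed ZT2 dissections limit daily remodelling. Membrane GFP can perturb neurites at high levels, though nothing here suggests an unusual dose.

The genetic subtraction is harder to dismiss. GAL80 silences GAL4 only where it is made in sufficient quantity, so we see whatever Clk206 drives minus whatever the cry construct suppresses. That need not be just DN2s. Some DN1s and most DN3s also have little or no CRY, and their fibres occupy the same dorsal territory. With only about two DN2s per hemisphere, a few extra neurons could supply much of the measured volume. I can't tell from the genotype alone how clean this combination is.

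The cry promoter also ties our labelling to the fly's physiology. Expression of cry can decline with age, so GAL80 may weaken and uncover other clock neurons by day 40, with stable GFP accumulating in them. We would read that as DN2 arbors expanding. Reporter-only flies have no GAL4 and cannot reveal this, while blinding and good registration would preserve the error. Once fibres overlap, thresholding cannot assign them to their cell bodies.

I would make one change before committing the term's slots: book a small pilot of the full genotype in both sexes at days 5 and 40, co-stained for PER or TIM late at night, to identify every labelled soma sending fibres into the measured region. Start the atlas only if those fibres belong to DN2s at both ages. I'm unsure whether contamination will appear, but confident that the risk justifies checking before she spends a year.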